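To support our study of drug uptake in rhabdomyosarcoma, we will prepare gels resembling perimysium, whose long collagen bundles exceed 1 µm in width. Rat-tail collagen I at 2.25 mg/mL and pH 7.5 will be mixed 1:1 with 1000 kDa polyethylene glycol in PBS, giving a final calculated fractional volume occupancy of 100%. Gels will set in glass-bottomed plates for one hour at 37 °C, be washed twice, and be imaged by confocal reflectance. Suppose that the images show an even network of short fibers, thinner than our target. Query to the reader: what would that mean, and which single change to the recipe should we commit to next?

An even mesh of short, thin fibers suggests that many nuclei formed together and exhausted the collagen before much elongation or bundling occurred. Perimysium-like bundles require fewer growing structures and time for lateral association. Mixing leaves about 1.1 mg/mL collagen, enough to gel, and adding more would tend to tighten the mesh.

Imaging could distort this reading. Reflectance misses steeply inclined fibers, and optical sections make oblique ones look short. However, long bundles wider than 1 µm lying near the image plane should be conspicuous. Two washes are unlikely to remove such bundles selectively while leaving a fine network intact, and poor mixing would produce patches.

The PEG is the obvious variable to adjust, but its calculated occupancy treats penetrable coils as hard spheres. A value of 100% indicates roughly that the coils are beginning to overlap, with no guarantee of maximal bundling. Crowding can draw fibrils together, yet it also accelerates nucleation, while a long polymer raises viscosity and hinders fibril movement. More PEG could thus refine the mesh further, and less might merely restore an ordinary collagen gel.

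To form a bundle, fibrils must move, turn and lie alongside one another before the network locks. Excluded polymer presses them together, while viscous drag delays their meeting. Could those effects be adjusted separately? Molecular weight offers a way, because short chains can fill the same calculated volume with less viscosity. Cooling would slow nucleation, but leave the long chains in an even thicker solution.

This makes smaller PEG a candidate without showing that it will overcome rapid nucleation. The useful size and the extent of the gain are experimental findings, based on limited data, that could not be worked out here. Around 8 kDa at full occupancy tends to give bundles on the scale of perimysium, while sizes of tens to hundreds of kilodaltons give intermediate fibers. The viscosity account itself remains a hypothesis.

The fine network most likely means that 1000 kDa PEG is too large for this target. Substitute 8 kDa PEG at the same 100% occupancy, still setting for one hour at 37 °C. The gain may vary between preparations, so compare one new gel with the present recipe first.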